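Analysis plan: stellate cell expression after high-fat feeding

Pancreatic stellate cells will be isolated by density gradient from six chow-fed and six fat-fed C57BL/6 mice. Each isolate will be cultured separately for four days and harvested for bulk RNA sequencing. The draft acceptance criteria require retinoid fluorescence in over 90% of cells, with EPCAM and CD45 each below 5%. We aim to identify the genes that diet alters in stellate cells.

Gradient isolates that meet these criteria can still be about one-third mesothelial, so an apparent diet effect could reflect cell composition. Because that estimate is poorly established, we will count SCA1-positive fibroblasts and GPM6A-positive mesothelial cells among all nucleated cells on day four, and assay Msln, Upk1b and Dpt by qPCR. Appreciable mesothelium will trigger sorting of both groups for retinoid-positive, F4/80-negative, SCA1-positive cells. Sorting should deplete Msln and Upk1b while preserving Dpt. Libraries that still express substantial Msln and Upk1b will be interpreted as mixtures.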